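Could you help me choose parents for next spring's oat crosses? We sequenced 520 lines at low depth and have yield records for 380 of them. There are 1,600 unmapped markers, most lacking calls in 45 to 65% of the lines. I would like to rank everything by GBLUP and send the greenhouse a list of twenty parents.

First choose how to fill the gaps by cross-validated yield prediction, because your ranking depends on it. Impute all 520 lines together without phenotypes, once with marker means and once with iterative random forest regression. Run GBLUP on identical, repeated folds, and rank parents using the matrix whose predictions correlate better with withheld yields.

Keep the forest in contention even if its median R² on masked calls is near zero. Means pull lines toward the average, and the forest's advantage, though never guaranteed, tends to be greatest under heavy missingness, where recovery looks worst.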